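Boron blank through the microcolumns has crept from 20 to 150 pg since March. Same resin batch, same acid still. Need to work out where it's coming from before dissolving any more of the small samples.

My first suspect is airborne boron, usually from borosilicate HEPA filters, closely followed by your water. Boron breaks through purification cartridges while the display still reads 18.2 MΩ·cm, and a steady creep fits that well. After those come retained boron or organics in the columns, and contaminated acid or vials, since even the same still can get dirty.

You can separate these in one session. Measure fresh water, your working acid, acid left in a capped vial overnight, acid left open in the hood overnight, and full blanks through an old and a freshly packed column. Convert each to pg for the volumes you use, and avoid drying them down, because boron is volatile in acid. Include another lab's water, or instrument blank subtraction could hide a problem in yours.

If the open vial is high, cover the columns and fit boron-free filters. High water calls for a new cartridge, ideally boron-specific, and remade reagents. If only the acid is high, clean the still and bottle, while a high capped vial means recleaning your PFA. If only the old column is high, replace its resin and frit.

Hold the small samples until several blanks are back near 20 pg, since 150 pg is 3% of a 5 ng sample. If they can't wait, use another boron lab's hood and reagents.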